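Dear colleague,

A developmental biologist who sees one neuronal population avoid stripes of a guidance protein naturally assumes that there is enough protein for every cell in the dish. Yet another population can lie evenly across those stripes and accumulate on them only at about five times the concentration.

Lymph vessels set a similar trap. A small pressure difference suppresses contractions in short rat segments but rarely in longer ones, probably because their resistance keeps shear too low. In each case, enough for one responder is too little for another that is perfectly capable.

I thought of both when reading your outline.

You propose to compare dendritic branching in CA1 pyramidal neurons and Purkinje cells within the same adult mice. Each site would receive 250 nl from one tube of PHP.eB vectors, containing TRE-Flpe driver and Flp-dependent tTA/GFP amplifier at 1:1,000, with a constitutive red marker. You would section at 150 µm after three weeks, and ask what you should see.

Here again two populations get one dose, so a difference in sensitivity can appear as all or nothing. The driver is your coating or pressure difference, CA1 the ready responder and Purkinje cells the reluctant one. Expect scattered green neurons in hippocampus and almost none in cerebellum, costing you half the comparison.

Purkinje cells need roughly 1:30, thirty times your dose, probably because their feedback is harder to trigger. Raising the driver everywhere would crowd CA1, so prepare two tubes. Keep 1:1,000 for hippocampus, and pilot 1:10, 1:30 and 1:100 for cerebellum. Because activation depends nonlinearly on genomes per cell, keep the amplifier at 60% in every tube and change only the driver's dilution.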